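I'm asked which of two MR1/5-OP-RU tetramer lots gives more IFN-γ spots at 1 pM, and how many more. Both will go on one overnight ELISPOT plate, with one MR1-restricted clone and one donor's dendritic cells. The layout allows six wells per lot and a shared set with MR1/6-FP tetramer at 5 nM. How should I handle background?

The obvious blank is itself a hefty treatment, and a blank with its own signal shrinks whatever it is subtracted from. Geochemists meet this when fresh crushed rock, probably made reactive by grinding, yields more to an extractant than the weathered rock it should correct.

My version is that 6-FP tetramer, though silent when plate-bound, can stimulate a clone at high doses with dendritic cells. Both net counts could therefore come out low.

To mislead me, though, that error has to survive into the answer. I need lot A minus lot B, and the same control mean comes off each: (A − C) − (B − C) = A − B. However large C is, it cancels.

I'll subtract the shared control as usual, keep the layout, and report the difference in spots with a confidence interval from the two lots' replicate wells.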